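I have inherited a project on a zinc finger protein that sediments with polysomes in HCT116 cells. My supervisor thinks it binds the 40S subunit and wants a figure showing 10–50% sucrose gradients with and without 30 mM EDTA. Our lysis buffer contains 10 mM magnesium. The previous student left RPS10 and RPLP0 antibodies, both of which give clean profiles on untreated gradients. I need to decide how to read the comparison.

The natural first move is to overlay my protein on RPS10 and see whether they shift together. But they could both shift to the top and match perfectly where there are no subunits. At 30 mM, EDTA appears to dislodge virtually all RPS10 from the particle containing 18S rRNA. RPLP0 is only partly retained on the large subunit, so it can mislead me too.

I need an RNA map for each tube. I will keep all fractions, loading zone included, take RNA and protein from each, and place the subunits using 18S, 28S and absorbance. Treated subunits should sediment more slowly. Once I have verified that polysomes and monosomes collapsed without rRNA breakdown, I will blot the complete series with input.

If my protein follows 18S, that supports small-subunit association. If it joins RPS10 at the top, the question stays open. RPS10 can still label my untreated panel, but the EDTA panel needs a marker I have seen tracking 18S. The loss is only qualitatively documented, in one line, so my own blots will be the check.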